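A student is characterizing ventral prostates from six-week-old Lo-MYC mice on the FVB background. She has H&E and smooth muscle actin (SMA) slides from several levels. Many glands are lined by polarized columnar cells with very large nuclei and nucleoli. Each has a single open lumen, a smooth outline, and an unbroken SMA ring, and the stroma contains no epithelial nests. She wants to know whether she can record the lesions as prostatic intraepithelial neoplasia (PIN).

The scoring rule follows from how these images arise.

MYC first alters luminal cells within an existing gland, enlarging their nuclei and nucleoli. Those cells sit inside a basal layer, which in turn sits inside a muscle sheath. Striking atypia is therefore expected before any invasion occurs.

To reach the surrounding stroma, epithelium must get past the sheath. Invasion should thus leave a gap in SMA, with cells extending through it or lying beyond it.

The reverse inference is weaker. As lesions become cribriform, they often lose most of their muscle while keeping basal cells and staying in situ. A gland without SMA then has two possible explanations, and telling them apart takes keratin 5 or p63 staining together with evidence of infiltration.

That ambiguity requires missing muscle. Here every ring is continuous at every level examined, and no epithelium lies outside, so there is no suspect border for a basal stain to resolve.

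The ordinary reading holds. She should record PIN from the slides she has, which also fits this line's expected onset by four weeks.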